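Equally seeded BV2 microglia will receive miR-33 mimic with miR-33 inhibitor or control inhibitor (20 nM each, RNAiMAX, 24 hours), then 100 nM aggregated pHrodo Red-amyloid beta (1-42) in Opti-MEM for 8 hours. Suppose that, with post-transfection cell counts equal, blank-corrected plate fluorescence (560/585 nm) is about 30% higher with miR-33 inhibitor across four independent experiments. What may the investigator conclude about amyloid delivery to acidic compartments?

Let's start with what pHrodo assays were built around: labelled bacteria and zymosan. The method relies on particles that carry comparable amounts of dye, stay dim in neutral medium and brighten once they reach an acidic compartment. Aggregated amyloid is less uniform and much stickier, so we should ask whether it still behaves that way.

First, aggregates will settle on plastic and cell surfaces, and a plate reader collects their fluorescence too. However, the pH response belongs to the dye and still works on amyloid, so material in properly buffered Opti-MEM stays comparatively dim. Both arms receive the same preparation, lipid and total oligonucleotide, with equal cell counts. To explain a 30% increase, the inhibitor would have to cause a very large rise in dim, surface-bound material without increasing internalisation. That is unlikely, and any shared background left after blanking would shrink the percentage difference.

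Second, amyloid can be digested during our eight hours, and the dye's brightness depends on how acidic its surroundings are. Could we be seeing slower clearance or lower pH? Digestion does not itself switch the dye off, and labelled fragments tend to linger in lysosomes, so the signal largely records cumulative arrival. Stronger acidification could contribute, but the dye is already well switched on at lysosomal pH. Explaining the whole increase would take a substantial shift, and nothing here points to one.

So the properties we need carry over well enough. The investigator may conclude that, in BV2 cells given miR-33 mimic, inhibiting miR-33 increases net delivery of labelled amyloid to acidic compartments over eight hours, seen as about 30% more pHrodo signal than with control inhibitor. That figure need not mean exactly 30% more peptide, and it does not identify the uptake route or show that the amyloid was degraded.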